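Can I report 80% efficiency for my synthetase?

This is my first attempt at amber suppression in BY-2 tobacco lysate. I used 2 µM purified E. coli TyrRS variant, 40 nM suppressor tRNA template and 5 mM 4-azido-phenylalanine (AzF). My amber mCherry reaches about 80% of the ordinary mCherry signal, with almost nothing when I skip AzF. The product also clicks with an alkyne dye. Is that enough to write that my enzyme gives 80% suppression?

Best answer: Not yet. You need wells that contain everything, including AzF and tRNA, except your TyrRS. In BY-2, those wells can light up too. The likely explanation is that plant synthetases put AzF on the bacterial tRNA, though the evidence is thin and you should measure the effect yourself. Such a signal would need AzF and should give clickable protein, so neither of your checks rules it out.

Run both conditions side by side several times, with ordinary mCherry and a no-DNA blank. Subtract the blank from everything. If C is the signal with enzyme, H is the signal without it and R is ordinary mCherry, your 80% is C/R, the whole system's suppression. Report H/R and (C − H)/R beside it. The latter is the extra yield from adding TyrRS, which is different from the fraction it charged.

Only a repeatable excess of C over H shows that your enzyme works. If both come out close to R, use less AzF or tRNA and titrate the enzyme upward from zero.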